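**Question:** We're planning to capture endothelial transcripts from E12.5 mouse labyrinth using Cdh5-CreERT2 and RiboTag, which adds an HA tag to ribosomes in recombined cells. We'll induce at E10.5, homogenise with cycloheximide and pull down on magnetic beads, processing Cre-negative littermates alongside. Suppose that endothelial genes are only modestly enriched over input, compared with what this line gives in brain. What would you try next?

**Best answer:** Sticky beads are everyone's first suspect, but your Cre-negative samples will already measure that background.

What they can't test is the assumption that a selector proven in one organ picks out the same cells in another. Each tissue brings residents that were absent from the original survey. Immunologists meet this in the mouse tongue, where CD64, ordinarily read as a macrophage marker, is also abundant on certain dendritic cells.

The residents to consider here are trophoblast. If their ribosomes are tagged, they'll dilute your endothelial RNA and contribute messages that you'd mistake for endothelial ones. Harder washing wouldn't remove them.

With Ai14, an E10.5 pulse labels both sides of the E12.5 exchange barrier. On the maternal side it marks sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, probably owing to their Cdh5 expression. On the fetal side it marks endothelium and about 70% of hematopoietic progenitors. MCT4-positive layer II, between them, is unlabeled. Ai14 recombines easily, so RiboTag may or may not follow suit.

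I'd next stain for HA with both MCT1 and MCT4, adding CD34 on adjacent sections, and use confocal microscopy. Checking MCT4 alone could falsely reassure you. If HA lies on the maternal side of that band, report the pull-down as mixed, and localise each candidate transcript in sections before calling it endothelial.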